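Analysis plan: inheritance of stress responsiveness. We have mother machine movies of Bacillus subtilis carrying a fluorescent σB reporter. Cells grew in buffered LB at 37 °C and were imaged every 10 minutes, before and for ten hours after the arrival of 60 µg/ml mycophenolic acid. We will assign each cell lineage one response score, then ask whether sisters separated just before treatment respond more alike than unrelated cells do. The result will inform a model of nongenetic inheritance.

These traces arise as mycophenolic acid depletes guanine nucleotides and reporter accumulates slowly, reaching half-maximum at about 190 minutes and then staying high. First-hour scoring suits 40 µM CCCP, whose transient response is half-maximal in about 20 minutes. Here it would mostly measure how alike sisters were at baseline. We will therefore locate the window where the mean trace is flat and above 90% of its full rise, probably six to eight hours after arrival. Each score will be the average of five frames there, minus that lineage's baseline. Only then will we correlate sisters.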